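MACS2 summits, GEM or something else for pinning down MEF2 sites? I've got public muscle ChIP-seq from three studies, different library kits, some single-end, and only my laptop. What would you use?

I'd use GEM for site positions, with MACS2 for QC and a dependable peak list. GEM learns each dataset's read distribution and can separate nearby sites, which suits mixed libraries.

- Put everything on one genome build, remove duplicates and blacklisted regions, and keep MAPQ 30 or above. Galaxy can handle alignment if your laptop struggles.
- Analyse each study separately against its own input. Run MACS2 with -q 0.01 and --call-summits, adding -f BAMPE for paired-end data.
- Start GEM with its default read distribution, --k_min 6 and --k_max 13. Allow roughly 8 to 12 GB of Java memory, and restrict it to padded MACS2 peaks if that's too much.
- Plot forward and reverse read starts around strong motifs for each study. Libraries tagmented on the beads can have both strands on both sides of a site. If you see that, use coverage summits for that dataset and trust its fine positions less.
- Keep sites supported by at least two studies, allowing for differences between myoblasts, myotubes and tissue.

GEM uses motifs to refine its positions, so closeness to a motif isn't independent validation. Check that with its motif-free GPS output or MACS2 summits, using a background matched for base composition because MEF2 motifs are AT-rich.

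If you only need one site per peak, skip GEM and take the best FIMO match within 50 bp of each MACS2 summit.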